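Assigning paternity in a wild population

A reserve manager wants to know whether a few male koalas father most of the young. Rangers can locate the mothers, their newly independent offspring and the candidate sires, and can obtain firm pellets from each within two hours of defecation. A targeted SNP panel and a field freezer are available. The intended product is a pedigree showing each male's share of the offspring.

Paternity assignment depends on loci called in both offspring and candidate, and a poorly genotyped father may be filtered out altogether. Freezing pellets for later shaving can forfeit most loci, so the pedigree's quality is largely decided in the field.

Rangers should shake each fresh pellet, without fragmenting it, in the extraction kit's starting volume of lysis buffer. This releases the surface host cells. Only the liquid is retained, promptly frozen at −20°C and extracted within a month. Before assigning sires, check each animal's proportion of uncalled loci and the agreement between replicate pellets.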